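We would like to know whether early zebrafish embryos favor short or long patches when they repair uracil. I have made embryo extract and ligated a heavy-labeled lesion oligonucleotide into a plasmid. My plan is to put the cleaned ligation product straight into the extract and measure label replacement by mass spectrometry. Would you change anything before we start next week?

Yes, test a supercoiled version too. Ligation produces relaxed DNA, which in Xenopus egg extract masks most patches exceeding two nucleotides. Human extract seems much less sensitive, and the evidence is too sparse to predict zebrafish.

Give half your plasmid gyrase and ATP for around three hours at 37°C, with the rest as a mock control. Phenol-extract, precipitate, check topology on a chloroquine gel, and assay them together. Before attributing any length limit to the embryo's enzymes, also vary downstream GC content and look for excision 5′ of the lesion.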